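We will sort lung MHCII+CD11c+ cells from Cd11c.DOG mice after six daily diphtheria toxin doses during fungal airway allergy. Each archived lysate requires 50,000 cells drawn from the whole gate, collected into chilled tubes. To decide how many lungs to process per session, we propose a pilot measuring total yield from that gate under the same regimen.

Review. This count merges populations that can move in opposite directions, which misleads when the total is used to infer a change in one part. Total kidney lipid in Fabry mice, for instance, understates how well treatment lowers the responsive forms. In these lungs, expanding CD64+ inflammatory dendritic cells can entirely conceal conventional dendritic cell losses, so a depletion claim would need XCR1+ and Mgl2+ subset counts.

However, the pilot asks only how many cells the gate supplies, and every cell counts towards the 50,000, whatever its subset. The total is the right measure. Divide the required cells by the yield per lung, round up, and book the sessions.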